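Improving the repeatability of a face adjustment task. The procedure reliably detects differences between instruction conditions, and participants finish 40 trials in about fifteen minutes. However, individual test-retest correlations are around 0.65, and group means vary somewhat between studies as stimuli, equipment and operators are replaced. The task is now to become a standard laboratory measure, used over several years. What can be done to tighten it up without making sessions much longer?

Standardise the stimuli and presentation first, then improve the trials. A retest correlation of 0.65 is respectable for a preference measure, and drift between studies is the greater threat to long-term use.

1. Freeze one version. Fix the faces, image format, views, transform range, software and on-screen instructions, leaving operators little to vary. In weight adjustments, men's faces can be set heavier in two-view 3D than in frontal photographs even while instruction effects hold. That may not apply to your task, so check whether past shifts followed format changes.
2. Specify the display. Keep physical face size, viewing distance (about 60 cm) and room lighting constant, and calibrate to sRGB at around 120 cd/m².
3. Remove response shortcuts. Randomise the starting level and slider direction, and hide position cues.
4. Add three or four practice trials, which cost about a minute and reduce early learning effects.
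5. Spend the 40 trials carefully. Use existing data to choose 20 faces that track the overall score without hitting the limits, and show each twice, starting once high and once low.
6. Bridge every replacement. Have about 30 people complete both versions in counterbalanced order to estimate any offset.

To see how much improvement is possible, calculate corrected split-half reliability from existing sessions. If it is also near 0.65, trial noise is the limit and better trials should help. If it is 0.85 or more, people are varying between days, and averaging two sessions is more useful, raising reliability to about 0.79.

Before adopting the final version, retest 50 to 100 people one to two weeks apart and report an absolute-agreement intraclass correlation, which also registers shifts in the mean.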